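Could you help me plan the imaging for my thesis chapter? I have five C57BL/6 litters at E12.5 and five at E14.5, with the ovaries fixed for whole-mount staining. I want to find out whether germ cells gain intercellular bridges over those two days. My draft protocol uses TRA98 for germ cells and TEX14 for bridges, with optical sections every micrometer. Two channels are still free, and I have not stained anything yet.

Give one free channel to RacGAP and make it your counting marker. TEX14 arrives after a bridge forms, so your draft would miss about half the bridges at E12.5 but only about a tenth at E14.5. You could see nearly twice as many in the older ovaries even if the cells had gained none.

1. Stain for RacGAP, TEX14 and TRA98, and use the last channel for a membrane marker. Process both ages together.

2. Reduce your z-step to 0.5 µm or less, since the structures are about 1 µm across.

3. Turn off the TEX14 display. Mark all RacGAP rings and side-on bars connecting two TRA98-positive cells, checking orthogonal views to exclude remnants and midbodies of other cells. Call this total B. Do not demand TEX14 as confirmation, because that brings the whole bias back.

4. Turn TEX14 on and grade each marked bridge as absent, partial or complete. Partial and complete together make T. Look for patches on the inner layer in younger ovaries and complete outer rings in older ones.

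5. Count germ cells, N, within that same volume. For every ovary, calculate B/N for abundance, 2B/N for connections per cell and T/B for the maturing or mature fraction. Keep track of litters when comparing ages.

6. Check that almost every TEX14-positive bridge has RacGAP. If many lack it, troubleshoot the stain before analyzing further.

Your thesis question is answered by B/N. If that stays level while T/B rises, the bridges are maturing without becoming more numerous per cell. Use your own T/B values, because the figures I gave have a narrow evidence base and may shift with antibodies and staging. In the chapter, acknowledge that fixed images cannot show whether each ring lacking TEX14 is open or will last.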